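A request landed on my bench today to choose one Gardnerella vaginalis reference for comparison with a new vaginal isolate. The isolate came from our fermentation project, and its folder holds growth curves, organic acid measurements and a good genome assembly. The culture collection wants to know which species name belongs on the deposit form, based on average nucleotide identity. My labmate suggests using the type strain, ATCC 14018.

I would hesitate if this reference had to represent the species' metabolism. ATCC 14018 has an early stop codon in its pyruvate formate-lyase gene and gives no detectable formate, while UPII 315-A and other Gardnerella secrete it, potentially feeding another anaerobe. For that job I would verify the pathway in the exact strain first.

This form, however, asks for a name based on genome identity. Names are anchored to type strains, and formate secretion never enters the calculation. I will use ATCC 14018 and run the ordinary comparison.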